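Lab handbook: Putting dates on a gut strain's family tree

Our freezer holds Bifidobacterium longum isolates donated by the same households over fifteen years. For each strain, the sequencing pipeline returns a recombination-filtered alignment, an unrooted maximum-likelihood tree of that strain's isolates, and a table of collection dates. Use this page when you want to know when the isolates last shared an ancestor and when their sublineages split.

1. Estimate the root and dates in one fit, using BactDating, treedater or LSD with root search enabled. With branch lengths in substitutions, run `bactdate(tree, dates, model="poisson", updateRoot=TRUE)`. Rooting first by root-to-tip regression, as TreeTime and ape's rtt do, ignores shared ancestry and can pick the wrong branch. Durations then conflict with substitution counts.

2. Keep regression for exploring temporal signal, because a high R² validates neither root nor clock. Even under a strict clock, expect roughly 20-40% of regression-rooted analyses to fail diagnostics, against about one in twenty or fewer with joint fitting. These rough figures rest on narrow simulated conditions and do not measure date error.

3. Check your own fit with DiagnoDating's posterior predictive and residual tests. Take residuals from posterior trees, since point estimates make them underdispersed.

4. If an older, regression-rooted analysis fails, refit jointly and compare roots before changing the clock, because the root alone may be responsible. If failure persists, inspect extreme branches and consider rate variation, leftover recombination, population structure or weak temporal signal.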